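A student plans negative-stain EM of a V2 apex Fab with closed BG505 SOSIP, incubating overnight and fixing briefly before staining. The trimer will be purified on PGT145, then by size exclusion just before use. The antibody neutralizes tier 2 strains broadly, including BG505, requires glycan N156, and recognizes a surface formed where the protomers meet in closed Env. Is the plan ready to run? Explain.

Model answer: Aggregates are the usual concern, but fresh size exclusion deals with them.

The plan relies on one site in a packed assembly, and covered sites go undetected, much as fixation probably hides GFP from antibodies in brain astrocytes. Some V2 Fabs accordingly appear only on loose protomers, probably because neighbours block their epitope until the trimer opens. They can be mistaken for trimer breakers, and may be rescued by removing N156.

That requires an epitope that closure buries. This epitope is created by closure and is accessible on the closed apex, so nothing needs uncovering. Removing N156 would only take away a glycan that the antibody needs. The student should keep the closed trimer and run the plan as written.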